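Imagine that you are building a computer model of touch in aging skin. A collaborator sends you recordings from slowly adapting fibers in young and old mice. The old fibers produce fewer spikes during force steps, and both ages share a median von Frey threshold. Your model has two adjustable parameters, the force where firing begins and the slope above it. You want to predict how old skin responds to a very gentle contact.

You will be tempted to change only the slope. But filaments are spaced about twofold apart, so a 50% threshold increase can go unseen. Your model would then predict spikes where real fibers are silent.

Ask your collaborator for a smooth, feedback-controlled ramp, initially 0 to 100 mN across 10 seconds, delivered identically at both ages. Set your onset parameter from the force at the first spike. Share it between ages only if the confidence interval excludes an important difference. We have only indirect evidence that ramps detect more, so request both measurements from each fiber.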